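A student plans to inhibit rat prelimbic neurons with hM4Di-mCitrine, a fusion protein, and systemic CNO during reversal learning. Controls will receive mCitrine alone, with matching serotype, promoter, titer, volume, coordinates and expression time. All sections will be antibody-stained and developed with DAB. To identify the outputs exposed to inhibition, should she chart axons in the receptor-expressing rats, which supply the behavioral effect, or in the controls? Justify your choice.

Model answer: Fading during a long survey is no concern, because DAB leaves a stable deposit.

The important distinction is between locating a protein and tracing the cells that contain it. A reporter joined to another protein inherits that protein's distribution, and may be undetectable in some long processes. An intervention at the cell body can nevertheless affect those processes.

Here, systemic CNO reaches receptors on prelimbic cell bodies, so an axon needs no receptor of its own to lose output. If the fusion were visible in striatum but scarce in thalamic branches, the student would omit the thalamus and wrongly describe the manipulation as mainly corticostriatal.

She should chart the controls, and use the receptor animals to report receptor location. Sparse fusion label is insufficient evidence that few axons were open to inhibition. In mouse ventral tegmental neurons, hM4Di-mCherry can label a smaller territory than the free reporter despite antibody staining, probably because of different trafficking. Her construct and circuit differ, so she has grounds to suspect a gap and must check for it.

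Because the controls are different animals, she should first confirm that labeled cell bodies occupy similar layers and areas in both groups. She should then develop and image matched target sections identically. If the maps agree, they support preferential targeting of the regions labeled. If the control map is wider, she should report the whole of it as potentially affected, reserving "spared" for targets where release has been measured with and without CNO.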